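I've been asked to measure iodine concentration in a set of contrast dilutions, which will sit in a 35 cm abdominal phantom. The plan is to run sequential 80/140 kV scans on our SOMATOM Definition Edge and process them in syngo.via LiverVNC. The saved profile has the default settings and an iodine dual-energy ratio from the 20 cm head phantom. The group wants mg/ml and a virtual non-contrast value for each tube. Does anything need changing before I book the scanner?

A head-derived ratio in an abdominal phantom makes me pause, because that combination goes wrong for calcium. LiverVNC's iodine beam-hardening correction takes the entered ratio as a head-sized value and adjusts it for size by an amount that suits iodine. Calcium's ratio changes less, so it gets overcorrected and reads about a fifth low in sequential abdominal scans. For that job I would switch the correction off and measure a ratio at abdomen size.

But my tubes hold iodine, the very material the adjustment is designed for. My ratio comes from the reference size the software expects, so size will be accounted for once, by the right amount. The scans are also sequential, so the errors of tens of HU that can persist with split-filter acquisition don't concern me.

Entering a 35 cm ratio with the correction running would only count size twice. I'll keep the saved profile, with the correction on and the head-derived iodine ratio, and read both values from a region in the middle of each tube.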